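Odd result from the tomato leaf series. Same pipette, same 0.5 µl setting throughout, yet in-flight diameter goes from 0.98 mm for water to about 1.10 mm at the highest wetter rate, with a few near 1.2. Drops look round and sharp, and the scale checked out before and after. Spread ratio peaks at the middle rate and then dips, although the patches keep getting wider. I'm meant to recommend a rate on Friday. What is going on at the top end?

Your drops are getting bigger at the top rate, most likely because they contain air. Pipetted drops can trap bubbles more readily with more wetter and still look round. A 0.98 mm sphere is 0.5 µl, but 1.10 mm is 0.7 µl, which would mean about 30% air. The ratio dips because that diameter grows faster than the patch width, so the dip is no reason to choose the middle rate. Extra liquid carried over on the tip would also enlarge drops and patches, so confirm the cause.

I'd work through it in this order.

1. Look for bubbles in flight and just after landing, starting with the 1.2 mm drops. In new runs, let any foam settle and avoid the blowout stroke.
2. Watch the tip while dispensing the top rate. Liquid creeping up the outside, or large drops following small ones or failed releases, indicates carryover. Use a fresh low-retention tip for every drop and barely immerse it.
3. If you can't tell which it is, collect twenty drops under oil on an analytical balance. About 10 mg points to air, and about 14 mg means extra liquid.
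4. If it is air, rank by wetted area, and divide patch width by 0.98 mm if you need a ratio. If it is liquid, plot patch width against in-flight diameter for each rate, and compare drops of similar size.
5. Refilm ten to fifteen drops each at the middle and top rates, alternating on the same leaflets. Accept only bubble-free drops within about 3% of 0.98 mm, since bubbly ones can burst and cover more leaf, and measure at a fixed time.

If you can't get matched drops by Friday, place 0.5 µl directly on the leaf with fresh tips and compare areas at 60 seconds, which tests spreading without the impact. Your patches provisionally favour the top rate. Recommend it if it clearly covers more at equal liquid volume, and the middle rate if the gain is small.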